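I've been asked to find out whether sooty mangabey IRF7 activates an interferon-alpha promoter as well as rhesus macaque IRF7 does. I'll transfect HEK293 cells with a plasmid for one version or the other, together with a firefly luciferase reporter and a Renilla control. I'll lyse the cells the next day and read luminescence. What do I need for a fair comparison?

Both proteins will be working in the same cell line, with luciferase as the readout. I'd worry about timing if I were staining stimulated primate blood cells, where slow processing or late brefeldin A may weaken the interferon signal, going by anecdote. Here I have no blood waiting on the bench and no secreted cytokine to trap.

I'll use equal DNA amounts, include empty vector, divide firefly by Renilla, and check IRF7 expression by blot across independent transfections. I'll keep the next-day harvest and read any reproducible difference at comparable expression as a difference in reporter activation.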